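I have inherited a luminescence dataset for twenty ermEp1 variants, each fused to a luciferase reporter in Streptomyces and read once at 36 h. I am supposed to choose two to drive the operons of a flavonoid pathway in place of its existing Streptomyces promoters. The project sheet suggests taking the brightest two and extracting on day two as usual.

One reading gives me strength at 36 h, leaving timing and operon balance unknown. Such promoters can delay production by roughly half a day and prolong it by days, though the evidence is limited. I will read the existing and candidate promoters every 12 h through at least 96 h, more often between 12 and 30 h, calculating (signal − promoterless signal) / dry biomass. Then I will build several pairings, including strong with moderate, and judge each by its product plateau. The brightest pair may yield less.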